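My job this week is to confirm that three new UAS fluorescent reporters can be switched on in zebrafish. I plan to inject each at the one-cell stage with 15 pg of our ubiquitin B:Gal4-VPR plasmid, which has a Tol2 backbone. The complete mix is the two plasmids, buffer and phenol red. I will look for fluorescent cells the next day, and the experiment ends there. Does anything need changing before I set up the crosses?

The driver gives me a moment's pause. When ubiquitin B:Gal4-VPR goes into zebrafish with Tol2 transposase, 15 pg is enough to kill essentially the whole clutch by day five. The expressed protein is responsible. If I wanted broad, lasting expression from integrated copies, I would build with QF-VPR, which most embryos tolerate.

But my mix contains no transposase. The Tol2 arms on the backbone cannot mobilize themselves, and this plasmid causes no visible toxicity when injected without the enzyme. Survival therefore gives me no reason to change drivers. Besides, I am testing UAS reporters, which need Gal4 to turn them on.

What I need are the ordinary controls. Each reporter should also go in without the driver, so that I can see any leaky expression, and I should keep uninjected siblings for background fluorescence and clutch quality. Plasmid is inherited unevenly among cells, so a patchy signal will be enough to answer the question.

I'll set up the crosses tonight and inject Gal4-VPR as planned.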